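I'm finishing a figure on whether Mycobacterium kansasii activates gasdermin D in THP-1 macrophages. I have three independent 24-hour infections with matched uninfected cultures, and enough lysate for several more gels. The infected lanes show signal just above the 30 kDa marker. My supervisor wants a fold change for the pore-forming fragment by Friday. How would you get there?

Most people would box the whole signal and confirm it with another antibody. However, these cells can produce two fragments at 30–32 kDa during mycobacterial infection, and both antibodies may see both. Only one matches the pore-forming fragment. Equal bands would double your estimate, and the other band alone could give a false positive.

First, make the reference that tells them apart. Give differentiated THP-1 cells 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes.

Load it alongside your samples at 20 µg per lane on a 12% Bis-Tris gel. Use a long run and short exposure to distinguish bands 1–2 kDa apart.

Measure only the band that migrates with the reference fragment. The evidence pointing to the upper band is narrow, so settle doubtful alignment by mixing reference and sample in one lane. Record any other band separately as unassigned.

Finally, divide infected band/actin by uninfected band/actin. If the uninfected signal is at background, report band/actin itself. Label the figure as cleavage, since demonstrating pyroptosis requires separate experiments.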